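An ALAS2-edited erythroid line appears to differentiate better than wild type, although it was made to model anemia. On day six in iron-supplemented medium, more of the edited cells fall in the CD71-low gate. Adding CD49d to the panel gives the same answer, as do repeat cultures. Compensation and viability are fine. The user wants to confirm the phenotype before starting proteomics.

Stage blinded May-Grünwald-Giemsa cytospins by nuclear condensation and cell size, and take your conclusion from them. Both markers can sink in heme-poor, iron-laden cells that are actually behind, and repeats merely reproduce that shared error. The effect is thinly documented, so let your slides determine whether it applies.

Verify the answer by including 1 mM 5-aminolevulinic acid during differentiation. A return of mature forms points to heme deficiency as the obstacle. For proteomics, replace marker-matched fractions with an earlier wild-type sample whose morphology is no further along than the edited line's.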